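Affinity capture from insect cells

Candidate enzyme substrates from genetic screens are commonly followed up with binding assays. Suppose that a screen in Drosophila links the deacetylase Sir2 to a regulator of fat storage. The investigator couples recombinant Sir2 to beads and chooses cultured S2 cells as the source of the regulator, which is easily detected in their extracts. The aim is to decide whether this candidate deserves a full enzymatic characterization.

An ordinary extract can wrongly eliminate the candidate. Resident sirtuins may have converted it to the deacylated product, which blots normally but often binds weakly. Deacylation must therefore be blocked during culture, since inhibition after lysis only preserves what remains.

Grow parallel cultures with vehicle or 10 mM nicotinamide for 24 hours. These conditions rest on limited mammalian evidence, so adjust them against viability and the regulator's acylation and abundance. Apply both extracts to Sir2 and control beads without added NAD⁺, and compare bound-to-input ratios. Improved capture justifies a direct deacylation assay.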